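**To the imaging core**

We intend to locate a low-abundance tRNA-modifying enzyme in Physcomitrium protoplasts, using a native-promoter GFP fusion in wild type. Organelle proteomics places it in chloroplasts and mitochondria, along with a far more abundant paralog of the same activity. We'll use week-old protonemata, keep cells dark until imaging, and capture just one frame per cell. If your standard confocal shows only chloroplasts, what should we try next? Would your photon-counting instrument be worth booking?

**Reply**

Bleaching is what most users would blame, but one frame from a previously unexposed cell gives it little opportunity. Before changing instruments, consider that you would be searching for a sparse protein in the presence of a plentiful one with the same function. Under those circumstances a location can remain dark even when the main signal is saturated, yet become visible when the plentiful protein is removed. The reason is unknown. Support is limited to one pair of Arabidopsis proteins, so we can't promise that moss behaves alike.

For your enzyme, the mitochondrial pool is the one at risk. A second blank on a better detector could persuade you to discard a correct proteomic assignment.

We would change the cells next. Obtain a verified knockout of the paralog, preferably one that grows normally, and transfect it and wild type with the same native-promoter fusion on the same day. Separately, give wild type a strong-promoter fusion, to ask whether abundance limits detection. Bring tagged paralog as a positive control and dye-only samples of both genotypes for thresholds. We'll match settings and score mitochondrial overlap in single planes, since projections can create false overlap. Signal in both the knockout and the overexpressing cells would support mitochondrial targeting, whereas signal in the overexpressing cells alone could be misdelivery.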